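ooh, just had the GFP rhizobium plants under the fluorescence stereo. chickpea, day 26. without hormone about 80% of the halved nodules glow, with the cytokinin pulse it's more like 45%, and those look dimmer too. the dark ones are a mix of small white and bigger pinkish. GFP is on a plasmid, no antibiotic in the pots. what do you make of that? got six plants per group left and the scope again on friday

My bet is that cytokinin is adding uninfected pseudonodules, on top of some plasmid loss, which would explain your 20% dark controls.

- The small white ones are probably young pseudonodules or aborted infections. Cytokinin can also restrict infection, which fits the dimmer glow.
- The bigger pinkish ones may well be older pseudonodules, which in chickpea can turn pink by three to four weeks without any rhizobia. Others may hold rhizobia that lost the plasmid, and colour can't separate the two.
- Some may just have weak GFP, since it needs oxygen to mature.

On Friday, I'd take three plants per group and count glowing and dark nodules per plant, at fixed exposure. Extra dark ones with unchanged glowing numbers suggest pseudonodules. Recheck dark halves after an hour in moist air.

Also surface-sterilise about ten nodules of each type, including the pinkish ones, before halving. Image and section one half, then crush the other onto yeast mannitol agar with and without the antibiotic, allowing a week at 28 °C. Include glowing nodules as positive controls and plate the final rinse.

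Plenty of rhizobia only without antibiotic means plasmid loss, while similar growth on both points to weak GFP. Few or no colonies, with no large cells stained dark purple inside by toluidine blue, means empty.

Keep the remaining plants for Mesorhizobium PCR if that's ambiguous. Next run, add uninoculated plants with cytokinin to see whether your pulse alone gives pink swellings, and use chromosomal GFP if plasmid loss shows up.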